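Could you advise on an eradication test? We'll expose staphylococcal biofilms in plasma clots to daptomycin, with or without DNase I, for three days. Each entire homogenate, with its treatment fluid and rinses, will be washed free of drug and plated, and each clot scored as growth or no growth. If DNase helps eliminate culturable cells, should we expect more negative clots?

Your enzyme can change how cells are grouped, and tallies of objects mislead when the amount in each object shifts. In microscopy, an inhibitor can shrink a cell's one large spot of fluorescent parkin protein while the spot count stays at one. Likewise, DNase can split staphylococcal clumps, probably letting fewer survivors make just as many colonies.

For that to mislead you, though, the answer must depend on how many colonies appear. You are asking whether the whole sample yields any. Ten survivors score as growth whether together or apart, and dispersing dead cells yields nothing.

So yes, more frequent elimination should give more negative clots. Run it as written and compare the proportions without growth.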